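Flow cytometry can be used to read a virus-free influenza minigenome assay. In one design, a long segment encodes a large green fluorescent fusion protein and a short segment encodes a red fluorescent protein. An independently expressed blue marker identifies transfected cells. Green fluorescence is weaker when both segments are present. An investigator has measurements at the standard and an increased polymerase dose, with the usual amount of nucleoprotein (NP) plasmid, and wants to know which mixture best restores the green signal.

First compare green intensity itself between doses, in the samples containing both segments. Only an increase there counts as rescue. Use background-subtracted mean fluorescence from all blue cells with fixed instrument settings, since gating on green would discard the cells that have lost signal.

A normalised colour ratio cannot replace this comparison. Balance is R = (green together / red together) / (green alone / red alone), and a drop in green alone can push it upward. Raising polymerase without NP may thus improve R while making both colours dimmer, especially the one on the longer segment.

Complete the design with four conditions at equal total DNA: standard, more NP, more polymerase, and both increased proportionally. The last is the best starting candidate for rescue, even if NP does nothing by itself. In each, measure the segments separately and together, divide every intensity by its standard-condition value, and report these changes beside R.

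These expectations rest on one luciferase system, and the mechanism is unsettled. Establish their direction and size for fluorescent reporters with replicated pilot transfections.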